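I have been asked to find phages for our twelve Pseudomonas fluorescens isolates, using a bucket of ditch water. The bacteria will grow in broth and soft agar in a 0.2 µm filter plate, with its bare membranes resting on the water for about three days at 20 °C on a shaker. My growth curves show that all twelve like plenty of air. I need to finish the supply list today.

My instinct is a loose lid, for oxygen and upward wicking. But the ditch water won't reliably replace lost liquid, so I would risk weak broth titres and nothing from agar. Phages diffuse in anyway, and aerobes can support enrichment when sealed. I'll therefore close every well firmly with adhesive PCR film, without pushing on the membranes. Breathable film is unvalidated and could permit both evaporation and drainage. I'll compare starting and final volumes, and if an isolate grows poorly, I'll check amplification over a reservoir spiked with a phage known to infect it.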